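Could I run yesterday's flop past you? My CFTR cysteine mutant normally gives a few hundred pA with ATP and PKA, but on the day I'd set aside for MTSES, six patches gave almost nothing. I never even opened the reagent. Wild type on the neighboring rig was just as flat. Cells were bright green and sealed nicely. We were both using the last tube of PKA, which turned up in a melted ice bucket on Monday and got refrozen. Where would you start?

I'd start with new PKA. The catalytic subunit tolerates warming and refreezing poorly, and wild type failing with the same tube points away from your mutant. Borrow a working aliquot or order more, and test it on wild type first.

One patch can settle it. Apply 1 to 2 mM MgATP with the suspect PKA for five minutes, then switch to good PKA at your usual concentration, typically 50 to 100 nM, in the same solution.

- If current climbs only with the new enzyme, discard the old tube and carry on.
- If it stays flat, remake the ATP and bath solution, especially if the rigs share them. Check the magnesium and pH, since gating needs MgATP and unneutralized ATP stocks are acidic.
- If fresh solutions also fail, try a new transfection with verified DNA and lower-passage cells, because green fluorescence doesn't guarantee CFTR at the surface.

While waiting for enzyme, you can check the cells in whole-cell mode with 10 µM forskolin and MgATP in the pipette. That uses their own kinase, so a large current blocked by 10 µM CFTRinh-172 shows expression is fine.

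When the new PKA arrives, store single-use aliquots as the supplier directs and keep two in reserve. Confirm normal activation before dissolving the MTSES, and wash out any DTT from the kinase preparation before applying it, as DTT will consume the reagent. If your background is C832A, cytoplasmic MTSES can inhibit it irreversibly even without your added cysteine. This varies between labs, so test the parent construct first.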